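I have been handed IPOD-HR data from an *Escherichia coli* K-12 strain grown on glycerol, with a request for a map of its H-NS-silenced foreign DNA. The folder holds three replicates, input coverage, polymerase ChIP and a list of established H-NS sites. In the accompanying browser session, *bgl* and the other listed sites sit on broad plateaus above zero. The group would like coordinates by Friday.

An IPOD score reports how well DNA is recovered at the phenol-chloroform interphase, so bound DNA can score high or low depending on the complex. That matters when the silencer's targets are depleted, as with Rok in *Bacillus subtilis* or many H-NS-associated regions in *Vibrio cholerae*. There I would need to call negative domains too and confirm them before polymerase subtraction.

Here, though, the established H-NS sites are above zero in these very samples. That settles the sign for this silencer, organism and protocol. Ordinary enrichment calling suits the request, and I will go ahead with it.

First I will smooth the robust z-scores with 256 bp and 512 bp windows. My threshold will be the 90th percentile of the 256 bp track. Any stretch of at least 1,024 bp whose median on the 512 bp track exceeds it becomes a seed. I will grow each seed while its median stays above threshold, ending at any zero crossing. If the group wants a more inclusive set, I can supply one at the 75th percentile.

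Then I will keep domains with little polymerase, consistent signal across the three replicates and enough uniquely mapped input. Insertion sequences and other repeats that map poorly will be recorded as missing data.

Before selecting anything by base composition, I will test the domains against the rest of the chromosome for AT content, mobile elements and the listed H-NS sites, shuffling positions while preserving lengths. I will also make sure the calls capture *bgl* and the other familiar plateaus.

Friday's file will contain those positive domains. Any without independent binding evidence will be labeled as candidates, because the assay does not identify the protein. If an *hns* deletion becomes available, I will look for increased polymerase and transcripts within each wild-type boundary.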